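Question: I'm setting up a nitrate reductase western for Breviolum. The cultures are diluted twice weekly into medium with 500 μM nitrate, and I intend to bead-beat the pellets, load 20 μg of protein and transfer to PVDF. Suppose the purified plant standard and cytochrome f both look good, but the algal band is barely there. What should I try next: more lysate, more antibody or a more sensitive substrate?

Best answer: All three options keep the same starting material, cells whose food supply hardly changes. Depending on an enzyme doesn't oblige a cell to hold much of it. When a protein is scarce during routine growth, pushing the detection harder may mostly raise the background.

With your dilution schedule, you could spend weeks tuning a blot that already works. Breviolum maintained on plentiful nitrate gives weak, erratic or absent nitrate reductase bands even as it grows on that nitrate. Possibly a little enzyme is enough, though that hasn't been tested. What is known is that the protein builds up when starved cells meet nitrate again.

So change the culture first. Put at least three exponentially growing cultures into nitrogen-free medium for four days, and sample them. Split each among 500 μM nitrate, 500 μM ammonium and no nitrogen, keeping ammonium out of the nitrate flasks because it suppresses the signal. Illuminate at about 150 μmol photons per square metre per second and collect at three and six hours. Extract straight away, since the band can disappear within six hours of removing nitrate.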